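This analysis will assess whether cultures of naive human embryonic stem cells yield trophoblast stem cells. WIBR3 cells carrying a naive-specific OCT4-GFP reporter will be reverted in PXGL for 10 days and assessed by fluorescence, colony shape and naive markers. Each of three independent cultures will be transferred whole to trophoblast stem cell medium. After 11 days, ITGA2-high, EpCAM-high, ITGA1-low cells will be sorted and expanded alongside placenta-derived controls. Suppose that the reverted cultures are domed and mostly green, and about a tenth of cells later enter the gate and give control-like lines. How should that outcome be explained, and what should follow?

Because you transfer each culture whole, it is worth asking whether the non-green minority could supply the cells in your gate. As a rough illustration, if a tenth of the starting cells were incompletely reverted, they could account for the whole yield by converting almost completely and growing as fast as the rest. A pre-existing trophoblast-like population of 1% would need about three to four extra doublings over 11 days, which is feasible in a medium that favours it. The numbers alone therefore don't identify the founders.

The biology makes those explanations less likely. Cells that remain primed respond poorly to trophoblast stem cell medium and tend towards amnion-like or other fates, whereas naive human cells enter trophectoderm readily. Residual primed cells would have to outperform a much larger, more competent population. Any trophoblast-like cells present at transfer would themselves most likely have arisen from WIBR3 during reversion, since the placental controls are grown separately. They would shift the timing of some conversion, but your naive cultures would still be yielding trophoblast.

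Nor does a gate of a tenth imply that only a special tenth was competent. That fraction reflects death, differentiation, growth and a strict three-marker cut, so it is not a conversion efficiency.

The likeliest explanation is that naive WIBR3 cells converted to trophoblast stem cells, and the result supports your stated claim that naive cultures yield them. Go ahead and expand the lines, confirming sustained self-renewal, ELF5 promoter hypomethylation, C19MC expression and differentiation into syncytiotrophoblast and extravillous trophoblast. Sorting GFP-high cells or following single clones would be needed only if you later want to establish which individual cells convert, and how often.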